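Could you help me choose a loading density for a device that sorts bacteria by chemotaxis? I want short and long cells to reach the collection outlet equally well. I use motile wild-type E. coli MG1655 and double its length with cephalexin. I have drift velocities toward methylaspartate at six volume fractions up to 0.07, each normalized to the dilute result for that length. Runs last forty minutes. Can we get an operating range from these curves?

First find out whether those curves describe separate swimmers. The drug treatment can make cells bearing Antigen 43 much more prone to aggregate, and aggregates might reduce drift. Your normalization leaves that effect in place, because cells meet and stick more often as loading rises. Nobody can give you a reliable correction factor.

Hold treated and untreated samples at 0.07 for forty minutes, then compare settling and look for clusters. If both remain dispersed, keep your strain. If Antigen 43 is clumping them, delete its gene, flu, and repeat both series in that background. Verify that the deletion alone preserves collective flow and chemotaxis, and that lengthened mutants swim properly without clustering.

Next, measure density, motile fraction and swimming speed v₀ in the observation region at every loading, and verify the gradient with dye. Compute drift/(motile fraction × v₀²) and divide by each length's dilute value to see where crowding impairs sensing. Sample closely around 0.01, beyond which performance may drop steeply. Choose the final range using absolute drift too, since normalization hides the advantage that long cells have when isolated.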